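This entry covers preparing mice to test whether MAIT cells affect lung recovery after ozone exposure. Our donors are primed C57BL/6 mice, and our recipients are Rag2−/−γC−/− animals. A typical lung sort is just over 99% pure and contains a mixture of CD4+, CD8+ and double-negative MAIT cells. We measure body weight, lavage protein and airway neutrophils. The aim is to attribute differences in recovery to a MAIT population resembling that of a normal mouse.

A hasty result would credit MAIT cells with effects that could belong to conventional T cells, which can expand to about a tenth of the graft in a fortnight. Early anti-CD4 and anti-CD8 treatment prevents this. Do not omit it because MAIT cells express the same targets. Their eventual frequency changes little, and all three subsets persist in roughly normal proportions.

1. Harvest donor lungs seven days after priming, because naive mice yield few MAIT cells.
2. Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells and record the subset split as your reference.
3. Inject 10^5 cells intravenously per host. This is day 0.
4. Give 0.1 mg anti-CD4 plus 0.1 mg anti-CD8 intraperitoneally on day 2 and again on day 5 or 6. Stop there, because MAIT preservation cannot be assumed with heavier or longer dosing.
5. Delay ozone exposure until at least day 14 so that the population can stabilise.
6. Include hosts given antibodies without cells, since treatment itself might affect the lavage readouts.
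7. In a pilot, compare treated with untreated recipients to confirm that tetramer-negative T cells disappear. Obtain absolute MAIT counts, because their share rises simply through removal of other cells.
8. Analyse CD4+, CD8+ and double-negative MAIT cells against the input and untreated recipients. Never describe the graft as double-negative on the strength of the treatment. If a stain is absent, first exclude masking by residual antibody.

The reason the subsets persist is unknown. Regrowth of survivors, relative resistance and altered coreceptor expression are all untested explanations. Support is limited to descriptive observations of lung cells, so temporary losses or small shifts may occur. Repeat the pilot if you change the dose, schedule, clones or tissue, sample earlier, or use hosts with their own lymphocytes.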